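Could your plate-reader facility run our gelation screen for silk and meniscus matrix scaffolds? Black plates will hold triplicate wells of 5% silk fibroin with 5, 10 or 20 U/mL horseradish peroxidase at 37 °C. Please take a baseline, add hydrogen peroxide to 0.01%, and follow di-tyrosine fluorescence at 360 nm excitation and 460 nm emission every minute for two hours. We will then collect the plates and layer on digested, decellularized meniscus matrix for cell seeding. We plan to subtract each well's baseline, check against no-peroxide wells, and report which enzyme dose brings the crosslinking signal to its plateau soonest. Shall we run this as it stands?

I would look first at the wavelengths. Dityrosine is excited best near 320 nm and emits near 410 nm, so 360 and 460 nm sit on the shoulders of its spectra. That costs sensitivity, but 5% silk contains plenty of tyrosine, and 0.01% peroxide is about 3 mM, enough to make abundant product. With ordinary broad filters I expect a usable curve, and timing a plateau does not require peak brightness.

Next I wonder whether the wells differ optically as well as kinetically. Peroxidase contains heme, so the higher doses absorb somewhat more light. At these activities the enzyme should be only around micromolar, however, and modest attenuation would mainly change a curve's height while leaving its timing intact. Silk's own fluorescence is handled by each well's baseline, and the wells without peroxide should reveal drift from warming, evaporation or spontaneous assembly. Enzymatically crosslinked silk gels are usually clear at first, so scattering should be minor over two hours.

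Meniscus matrix would contribute collagen fluorescence and additional tyrosines, but it arrives after the last reading and cannot affect the measurement. The cells also arrive afterward, so they receive none of the excitation light.

That leaves the meaning of the plateau. It may mark peroxide running out, and it need not coincide with the gel point or indicate stiffness. Every well gets the same peroxide, though, and you propose to report only which dose brings the crosslinking signal to its plateau soonest, which is what this assay measures. Readings every minute should resolve that over a fourfold enzyme range.

I am fairly confident the design will answer your question, so yes, run it as it stands.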